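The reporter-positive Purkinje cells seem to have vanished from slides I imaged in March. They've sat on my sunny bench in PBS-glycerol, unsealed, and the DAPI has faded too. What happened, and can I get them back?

Sunlight has almost certainly bleached them, especially as the DAPI faded too. Drying in an unsealed mount may have added to it. Bleached fluorophores won't recover, but the protein is often still there and can be detected with an antibody.

Try this on one slide first:

1. Check the tissue in transmitted light. An intact Purkinje layer is encouraging, whereas mould or crumbling tissue means it's better to start again.
2. Soak the slide in PBS until the coverslip slides off without prising, then wash three times.
3. Block for an hour in 5% normal serum with 0.3% Triton X-100 in PBS.
4. Incubate overnight at 4°C with a polyclonal antibody against your reporter, typically at 1:500 to 1:1000. Add anti-calbindin from another species to show the Purkinje cells independently.
5. Wash, then apply secondaries for two hours with fresh DAPI. Use far-red for the reporter, since old tissue autofluoresces in green.
6. Wash, mount in antifade, seal and store in the dark at 4°C.

If calbindin works but the reporter doesn't, try citrate antigen retrieval at pH 6, or stain spare sections that were stored cold. Use your March images for any intensity measurements, because the restained signal won't be comparable. They will also help you find the same cells again and confirm that the rescue worked.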